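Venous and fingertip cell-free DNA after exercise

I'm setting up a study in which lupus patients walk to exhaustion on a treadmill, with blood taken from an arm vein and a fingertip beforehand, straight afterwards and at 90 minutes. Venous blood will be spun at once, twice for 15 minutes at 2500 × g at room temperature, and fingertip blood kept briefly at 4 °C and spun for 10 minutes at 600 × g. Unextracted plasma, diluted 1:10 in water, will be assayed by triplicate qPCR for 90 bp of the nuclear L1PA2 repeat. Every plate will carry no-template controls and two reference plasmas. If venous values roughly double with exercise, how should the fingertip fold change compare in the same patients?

Fingertip and venous blood sample the same circulating plasma, which mixes within about a minute, faster than exercise-released DNA is cleared. Their fold changes should therefore match unless collection or processing adds substantial DNA to one of them.

The different spins are the obvious candidate. A single spin at 600 × g leaves many platelets, but platelets have no nucleus, and their mitochondrial DNA is not measured by L1PA2. Leukocytes would matter: at about 6.6 pg each, two per microlitre would rival a typical baseline of roughly 10 to 20 ng/ml. However, ten minutes at 600 × g is ample to sediment them through the short column of a fingertip sample, so carryover depends mainly on avoiding the buffy coat during pipetting. Conversely, 2500 × g is too gentle to rupture fresh leukocytes appreciably, and neither immediate processing nor brief chilling allows much lysis.

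The puncture could also add DNA from damaged tissue, particularly with hard squeezing. A constant addition would compress the fold change, and the plate controls would not reveal it. Background equal to the true baseline would turn a doubling into 1.5-fold, whereas background at a fifth of baseline would give about 1.8-fold. With the first drop wiped away and blood flowing freely, extra scatter and occasional high readings are more likely than a background large enough to obscure the response.

Fingertip values should therefore also roughly double immediately after exercise, then fall back towards baseline by 90 minutes alongside the venous values. Individual pairs will agree less closely than the group averages, and absolute concentrations need not be identical, so each site should be expressed against its own baseline.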